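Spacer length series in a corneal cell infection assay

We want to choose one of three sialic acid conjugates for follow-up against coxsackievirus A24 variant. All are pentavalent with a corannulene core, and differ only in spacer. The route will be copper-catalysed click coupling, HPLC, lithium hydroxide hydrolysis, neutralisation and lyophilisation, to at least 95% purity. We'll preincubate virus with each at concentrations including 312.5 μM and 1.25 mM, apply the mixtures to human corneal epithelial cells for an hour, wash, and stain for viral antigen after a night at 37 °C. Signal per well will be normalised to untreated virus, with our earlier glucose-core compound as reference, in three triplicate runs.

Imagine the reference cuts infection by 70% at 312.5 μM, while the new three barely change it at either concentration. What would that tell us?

The reference's 70% reduction shows that the assay can register inhibition. Could millimolar compound be harming the cells? That would lower the antigen signal and mimic protection, whereas the new conjugates leave it essentially unchanged after their one-hour exposure, so toxicity does not explain their result. They fail even at four times the concentration at which the reference works, and changing the spacer rescues none of them. Their shared corannulene scaffold may present sialic acid poorly, although this assay cannot establish why. All three are therefore essentially inactive up to 1.25 mM under these conditions, and cannot be ranked. Take none forward, and keep the glucose-core compound as your lead.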